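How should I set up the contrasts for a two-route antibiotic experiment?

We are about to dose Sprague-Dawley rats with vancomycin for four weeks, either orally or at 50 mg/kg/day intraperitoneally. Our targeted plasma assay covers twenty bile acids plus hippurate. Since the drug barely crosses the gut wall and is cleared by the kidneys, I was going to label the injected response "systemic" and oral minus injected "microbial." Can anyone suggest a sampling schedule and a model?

First find out whether your injected rats have drug in their intestines. Collect feces from both arms and their controls for vancomycin assays and community profiling. Poor absorption and renal clearance don't prevent an active amount from getting there, perhaps in bile. Repeated injections at your dose can lower plasma secondary bile acids and hippurate, so your subtraction could cancel real microbial effects. Stable composition alone won't reassure you, because metabolites can shift without much change in it.

For the design, run oral vehicle, injected vehicle and untreated groups. Bleed on days 7, 14 and 28, at the same hour after the same fast. Choose animal numbers from a pilot, as control cholic acid can span three orders of magnitude and dwarf assay noise.

For the model, use log10(value / concurrent untreated median) as the response. Make treatment and day fixed effects and rat a random effect, and compare each drug arm with its own vehicle. Then apply Ward clustering to the contrast t-values of responsive metabolites. With only two drug arms, also plot their t-values against each other, since a two-branch tree tells you little. If the profiles agree and several secondary bile acids are down at successive bleeds, drop the "systemic" label and report both contrasts without subtracting.

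Read the markers individually. Hippurate will probably fall in both arms, more with oral dosing. It also depends on host glycine conjugation and renal handling, so check kidney injury markers before crediting bacteria. Increased taurine-conjugated primary bile acids point more specifically to gut exposure, but you may see that only in the oral arm even while both lose secondary bile acids.

These patterns rest on sparse rat data without direct confirmation of gut exposure after injection. Your fecal samples will let you check that yourself.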